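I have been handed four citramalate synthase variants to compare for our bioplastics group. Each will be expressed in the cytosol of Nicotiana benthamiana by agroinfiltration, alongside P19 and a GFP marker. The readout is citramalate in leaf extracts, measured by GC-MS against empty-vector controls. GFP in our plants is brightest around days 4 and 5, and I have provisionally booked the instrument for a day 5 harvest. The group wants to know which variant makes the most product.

Is day 5 too soon? It could be if I were making poly-3-hydroxybutyrate in the cytosol. That polymer builds up so slowly that it can be undetectable at peak expression, and I would then re-infiltrate on day 5 and collect on day 13. But my product is citramalate, a soluble molecule made in one enzymatic step, and it reaches measurable levels within about five days. I have no polymer to wait for. I will infiltrate once, harvest on day 5 as booked, and compare the variants after checking that they exceed the empty-vector background.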